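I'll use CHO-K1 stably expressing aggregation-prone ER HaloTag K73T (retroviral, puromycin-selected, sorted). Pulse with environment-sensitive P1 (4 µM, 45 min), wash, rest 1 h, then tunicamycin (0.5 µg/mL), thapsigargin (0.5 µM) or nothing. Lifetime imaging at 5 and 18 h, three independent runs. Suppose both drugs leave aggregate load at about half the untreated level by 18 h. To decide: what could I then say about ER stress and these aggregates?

P1 binds HaloTag covalently, and its fluorescence lifetime reports whether the surrounding protein is aggregated. Pulsing and washing therefore mark a cohort made before treatment. Lifetime is largely independent of probe concentration, so dimming alone won't read as lost aggregation.

Could stable expression of the mutant already be stressing the controls? Possibly a little, but all arms share that background, and a growing, selected line should still respond strongly to these doses. If the response were already saturated, I'd expect the drugs to make less difference, so baseline stress doesn't explain a halving.

I could therefore say that acute ER stress lowers the aggregate load of pre-existing reporter to about half the untreated level by 18 h. Tunicamycin blocks N-glycosylation and thapsigargin depletes ER calcium, so their agreement points to the stress response they share. A fall between 5 and 18 h within treated cells would indicate net clearance, as opposed to slower accumulation. How the cells achieve it, through chaperone action or degradation, is the next project.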